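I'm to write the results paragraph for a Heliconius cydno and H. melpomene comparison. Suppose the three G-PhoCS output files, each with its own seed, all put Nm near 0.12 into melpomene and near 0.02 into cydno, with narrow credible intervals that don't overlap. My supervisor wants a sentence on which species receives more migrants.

I'd hesitate if these values were above about one migrant per generation, because that's where G-PhoCS runs on Heliconius stop agreeing about how much moves and which way. But my larger value would be only about an eighth of that, in a range where the instability doesn't appear, and all three seeds tell the same story. The separate intervals support a difference, so the ordinary reading holds and I need no extra simulations. I'll write that gene flow is low and mainly from cydno into melpomene, quoting both estimates with their credible intervals.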